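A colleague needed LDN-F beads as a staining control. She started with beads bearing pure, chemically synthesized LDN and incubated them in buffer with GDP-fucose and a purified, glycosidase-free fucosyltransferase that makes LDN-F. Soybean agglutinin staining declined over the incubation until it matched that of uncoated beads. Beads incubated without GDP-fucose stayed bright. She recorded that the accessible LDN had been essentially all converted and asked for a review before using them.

Her reading is sound. Lost lectin binding overstates LDN-F when some antennae can end up without GalNAc. That happens in plants expressing hybrid FucT9a, where fucosylated terminal GlcNAc accumulates, possibly because unextended GlcNAc is fucosylated or because GalNAc is removed later.

Here the reaction is chemically defined. Every acceptor began as complete LDN, and nothing in the tube can remove GalNAc. Fucosylation is therefore the reasonable explanation for the lost staining. The bright beads incubated without donor also show that the coating survived the procedure. She can finish the ordinary lectin analysis without searching for that side product.

1. Wash the treated beads, the beads incubated without donor, and the uncoated beads in the same way. Stain equal numbers with the same lectin concentration.

2. Read all three at identical settings, keeping the brightest sample within the detector's range, and take the median fluorescence of each.

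3. Subtract the uncoated value from the other two. Calculate fractional signal loss as 1 − (corrected treated signal ÷ corrected signal without donor).

4. Take the reaction as finished when replicate readings are indistinguishable from uncoated beads, as her final time point indicates.

5. Record the outcome as essentially complete conversion of accessible LDN to LDN-F, within the detection limit of the stain. Note the enzyme lot, donor concentration and incubation time so that the batch can be repeated.

The word "accessible" belongs in the record, because the lectin reports only on sugars it can reach. Intermediate time points are best shown as signal loss, since staining need not be proportional to ligand density. Neither point changes her endpoint conclusion. The entry is approved, and she can use the beads as planned.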